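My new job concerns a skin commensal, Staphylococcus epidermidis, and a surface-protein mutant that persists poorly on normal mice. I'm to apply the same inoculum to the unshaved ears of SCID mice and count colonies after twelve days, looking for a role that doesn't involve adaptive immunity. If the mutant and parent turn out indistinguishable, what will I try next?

I'd have tested only one supply level, in an accommodating host. Where supply is ample, an inefficient process can still finish the job. Yeast with faulty peroxisomal import can look normal until their plentiful carrier protein is made scarce.

My excess would be applied bacteria. Even a poor sticker might fill the ear, and I'd wrongly decide that the protein only fends off lymphocytes. Borrelia can catch up in SCID mice, probably at a ceiling, but on skin I can only suspect it.

So I'll treat a tie as inconclusive and titrate both strains on SCID ears, using the original inoculum, a tenth and a hundredth. If they part where the parent still establishes reliably, I'll confirm in about ten fresh mice per group, with a complemented mutant. I'll report every dose either way.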